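Arginine 509 lies where two BRAF kinase molecules touch. Replacing it with histidine is a standard way to discourage pairing, yet it also loosens the binding of certain drugs, probably because the contact surface and drug pocket change shape together.

In the fly receptor Robo3, a domain replacement intended to prevent cleavage fails to do so in cultured cells. Instead, it costs the receptor a partner that helps it appear at the surface. Neither protein is built from independent pieces with one purpose each.

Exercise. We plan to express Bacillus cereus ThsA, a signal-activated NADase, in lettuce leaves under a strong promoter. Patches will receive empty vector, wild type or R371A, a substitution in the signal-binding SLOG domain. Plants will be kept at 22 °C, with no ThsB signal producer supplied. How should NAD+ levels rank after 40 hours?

Solution. We are asked to predict a mutant's behaviour from the function it was designed to lack. Such predictions miss whatever else the altered structure supports.

Signal recognition is the target here, as pairing and cleavage were above. The unintended victim appears to be the domain's ability to hold the enzyme off. The analogies cannot supply that direction, which is known from Nicotiana benthamiana: wild type lowers NAD+ mildly, while R371A lowers it further and eventually kills. Heightened sensitivity to plant metabolites remains another explanation. For lettuce, the tentative order is therefore empty vector highest, then wild type, then R371A. Anyone expecting the last two to match might blame swapped cultures.

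A supposedly signal-blind ThsA must be regarded as possibly overactive until tested in the host concerned. Confirm similar protein levels, add catalytically dead N112A as the negative control, and keep some patches until day six to score death. Then repeat with an active producer. Call R371A signal-blind in lettuce only if it depletes no more NAD+ than unstimulated wild type and the producer makes no difference.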